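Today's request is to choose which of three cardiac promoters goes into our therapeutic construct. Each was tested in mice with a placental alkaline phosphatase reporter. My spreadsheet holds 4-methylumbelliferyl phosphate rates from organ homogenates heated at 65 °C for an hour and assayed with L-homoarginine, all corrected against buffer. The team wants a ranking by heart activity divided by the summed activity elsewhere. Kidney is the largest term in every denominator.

That ranking could mostly reflect the animals' own enzyme. Native phosphatase in mouse kidney can stay highly active under these conditions, and subtracting buffer does nothing to remove it. It would make all three promoters look leaky, and its scatter could reorder them. I will ask for vehicle-treated kidneys processed identically, plus staining or reporter mRNA. Kidney enters the score, as treated minus vehicle, only if there is an excess that the second readout supports. Meanwhile I will rank provisionally on the other organs and state that renal expression is unresolved.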